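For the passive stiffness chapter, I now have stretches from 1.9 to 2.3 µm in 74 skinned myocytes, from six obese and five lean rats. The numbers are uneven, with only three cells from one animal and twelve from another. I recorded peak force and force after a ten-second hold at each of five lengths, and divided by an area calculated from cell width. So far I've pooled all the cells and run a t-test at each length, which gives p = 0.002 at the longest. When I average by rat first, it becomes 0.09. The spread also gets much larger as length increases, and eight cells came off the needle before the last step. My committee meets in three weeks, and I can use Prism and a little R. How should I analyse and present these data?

Use a mixed model with cells nested within rats. Pooling treats 74 cells as independent when you have eleven animals, so drop the 0.002 and expect something nearer 0.09.

- Log-transform stress to handle the growing spread. If values at 1.9 µm are near zero, plot them but model the other four lengths.
- With lmerTest loaded, length (SL) as a factor and unique cell IDs, fit lmer(log(stress) ~ group*SL + (1|rat) + (1|rat:SL) + (1|cell), data = d). This accommodates the uneven numbers, and emmeans gives obese/lean ratios with confidence intervals.
- Make ten-second stress your main outcome, with peak stress and percentage relaxation secondary. Test group and its interaction with length, and Holm-adjust comparisons at individual lengths.
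- Keep the eight detached cells up to their last sound step. Report their groups and rerun without them, since stiffer cells may detach first.
- Compare widths between groups, because your area assumes the same cell shape in both.

In Prism, plot stress against length using rat means, then show 2.3 µm with faint cells behind each rat's mean. If R stalls, use Prism's nested t-test on each cell's slope over the first four lengths.

Lead your committee through the effect size and interval. If it spans no difference, call the result inconclusive and bring a power calculation for another cohort.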